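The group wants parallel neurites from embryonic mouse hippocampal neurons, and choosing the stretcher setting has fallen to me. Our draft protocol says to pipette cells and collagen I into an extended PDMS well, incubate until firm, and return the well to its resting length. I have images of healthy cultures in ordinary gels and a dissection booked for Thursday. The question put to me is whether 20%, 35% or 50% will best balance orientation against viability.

Use 35%, and let the well return after about five minutes at room temperature, before the collagen is firm. That is what I will propose, with the emphasis on timing. A 50% stretch released this early preserves survival, yet released after setting it can leave most neurons dead within three days. Simply lowering the strain is no assured remedy, because late release at smaller strains has not been characterized. I favour 35% because little alignment is gained above roughly 30%.

Before Thursday, I will image labelled collagen in dopamine-coated wells and pick the shortest hold that orients it well. Three minutes will probably leave too few fibrils to guide the rest. Longer holds may align well, but I cannot assume they are safe. Once released, the gels get 30 minutes at 37 °C and then medium.

I expect neurites to run at right angles to the stretch. Viability will be scored on day 3, by live/dead stain and metabolic assay beside unstretched wells, since doomed neurons can look fine at two hours.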